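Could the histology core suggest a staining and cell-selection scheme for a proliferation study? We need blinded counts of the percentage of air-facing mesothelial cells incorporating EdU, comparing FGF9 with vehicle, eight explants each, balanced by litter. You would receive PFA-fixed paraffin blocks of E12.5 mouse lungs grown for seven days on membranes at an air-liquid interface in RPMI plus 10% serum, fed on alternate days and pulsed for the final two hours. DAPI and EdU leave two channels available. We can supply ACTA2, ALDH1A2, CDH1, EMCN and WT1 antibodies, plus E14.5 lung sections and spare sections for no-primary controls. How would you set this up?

The percentage depends on which cells enter the denominator. WT1 and ALDH1A2 are the obvious mesothelial markers, and both should outline the E14.5 lung. These explants, though, will have spent seven days in serum with their surface exposed to air. Mesothelial cells may lose either marker under those conditions, and FGF9 could alter how many retain it. Counting only positive cells would then compare differently selected populations, and could create or conceal a proliferation effect. Good staining at E14.5 would show that the antibodies work without resolving that problem.

Position is a safer starting point, because the mesothelium begins as the outermost layer and the membrane identifies which side faced the air. Its main weakness is that airway epithelium could reach the surface or spread from a cut bronchus, particularly if FGF9 expands the airways. CDH1 would reveal that. Excluding ACTA2-positive cells would be a mistake, since cultured mesothelium can acquire ACTA2. EMCN adds less, because vessels should mostly lie beneath the layer being counted. Position cannot prove lineage, so WT1 remains useful as supporting evidence of identity.

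I would therefore stain for DAPI, EdU, CDH1 and WT1, using the E14.5 and no-primary sections to set thresholds. Cut perpendicular to the membrane and sample evenly spaced levels. On coded images with EdU and WT1 hidden, mark every nucleus in the outermost air-facing layer, omitting the membrane contact zone, torn or tangential edges, and epithelium with strong junctional CDH1. Then reveal the hidden channels and score those nuclei. Calculate one EdU percentage per explant and compare the eight per group, accounting for litter.

As the one precaution, compare the WT1-positive share of the selected cells between groups. If it is high in both, report the result as mesothelial EdU incorporation. If it is low or differs with treatment, keep the same denominator, but describe the result as incorporation in non-epithelial surface cells whose mesothelial identity is uncertain. In either case, select cells by position and CDH1 exclusion, without requiring WT1.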